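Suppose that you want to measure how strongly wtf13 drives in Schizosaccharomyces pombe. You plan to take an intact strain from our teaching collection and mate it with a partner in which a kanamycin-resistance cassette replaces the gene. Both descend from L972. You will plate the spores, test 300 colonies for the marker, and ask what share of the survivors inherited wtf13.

A count of surviving spores reflects every antidote in the cross. Some supposedly isogenic stocks carry wtf18-2, a spontaneous allele of an antidote-only paralog, which saves the spores that inherit it from wtf13. When both parents have it, transmission falls from nearly nine tenths to about half, and your strong driver looks idle. A pedigree won't reveal this. So before mating, amplify wtf13 and its closest antidote-only paralogs from both actual parents with unique flanking primers, and sequence the whole genes. Delete wtf18-2 from any parent that has it, and then cross.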